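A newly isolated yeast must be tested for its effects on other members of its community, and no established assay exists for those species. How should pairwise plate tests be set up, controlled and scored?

Test every pair in both directions, using a spot-on-lawn assay for inhibition and neighbouring colonies for subtler effects. Begin with a small pilot, because the conditions often decide whether anything shows.

1. Find conditions in which both partners grow. Try YPD buffered to pH 4.5 with citrate-phosphate and a dilute medium resembling the habitat, at about 20°C and at habitat temperature. Many killer toxins fail when warm or near neutral pH.

2. Standardise inocula by cell count, since optical density differs between species. Start with about 100,000 target cells per plate and a tenfold higher density, then spot 5 µL of dense producer suspension on the dried lawn. Adding 0.003% methylene blue to a duplicate plate helps reveal dead cells.

3. For neighbouring colonies, place equal spots 5, 10 and 20 mm apart. Give slow growers a head start in a parallel set.

4. Include each strain alone, each against itself, and a medium-only spot. The self pairing shows what ordinary nutrient competition looks like. A known killer, its cured derivative and a sensitive lawn confirm that the method works, although only for that toxin.

5. Run three independent cultures on different days, randomise positions and score coded photographs. Image at roughly days 2, 4, 7 and 14, comparing results when control lawns reach similar density.

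6. Measure zones from colony edge to lawn edge, and record clarity and blue staining separately. For neighbours, divide the radius facing the partner by the radius facing away, and compare with self pairings. Also note stimulation, overgrowth, pigment and filamentation. Treat poor control growth as unscorable, and set your threshold from the variation among controls.

7. Before recording a negative, check late plates for white or raised rings, and compare cell shape beside the spot with distant lawn and self pairings. A yeast can respond to a killer by elongating without clearing, staining or losing viability, though how often is unknown. Starvation also causes elongation, so blame a toxin only if a matched toxin-free producer, such as a cured derivative, has no such effect.

Follow up repeatable effects with stronger buffering to test for acidification, added iron for iron depletion, and divided plates for volatiles. Activity in cell-free filtrate that disappears after heat or protease treatment suggests a protein. Confirm important pairs by viable counts and microscopy in mixed culture, since a blank plate only means no effect detected under those conditions.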